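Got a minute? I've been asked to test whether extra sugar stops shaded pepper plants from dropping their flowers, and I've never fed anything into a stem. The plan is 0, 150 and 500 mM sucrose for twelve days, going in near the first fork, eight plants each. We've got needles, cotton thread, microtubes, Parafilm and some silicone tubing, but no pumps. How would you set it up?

I'd feed through a cut leaf stalk, which needs no pump. A cotton wick through the stem would suit 150 mM, but from about 300 mM sugar can crystallize along the thread even when it's covered, so use the stalk for all three groups. Tape a filled 2 mL microtube to a stake beside the leaf nearest the first fork. Cut off the blade with an alcohol-wiped razor and immediately push the stalk through the pierced lid, deep into the solution. Seal with Parafilm, leaving a pinhole vent. Keep the tip submerged and trim off 0.5 cm after a week to renew the surface.

Your solutions are 51 and 171 g of sucrose per liter. Filter sterilize or briefly boil them, refrigerate, top up daily, and swap tubes every two days. Cut the water controls identically, and start a day before shading, while the first flowers are still buds.

Expect the 500 mM plants to drink less, because that solution is more viscous and draws water from the tissue. Weigh tubes before and after refilling, subtract the loss from a plantless setup, and calculate milligrams delivered, as the high dose may not deliver more. If a stalk stalls, recut it, then try a neighboring leaf. Pepper may shed a bladeless stalk, so practice on spare plants for a week, with food dye in one to check that it reaches both branches. If all the stalks are slow, try a needle sealed into the stem 1 to 2 cm below the fork and fed through solution-filled tubing from a reservoir about 50 cm higher, though needles can plug or leak.

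Randomize positions, tag the same flower positions on each plant, remove existing fruit, and score drop daily, treating the plant as the replicate. Eight each should reveal a large effect. Add a few unshaded, water-fed plants to confirm that shade is causing the drop.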